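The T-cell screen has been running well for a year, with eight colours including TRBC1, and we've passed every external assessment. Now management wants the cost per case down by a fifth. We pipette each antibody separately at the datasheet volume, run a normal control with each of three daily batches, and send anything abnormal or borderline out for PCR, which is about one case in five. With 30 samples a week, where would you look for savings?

I'd start with the PCR referrals, then the controls and antibody volumes. Together they could well save a fifth without changing the panel. Price each from last quarter's invoices first, and check that send-outs count towards management's figure.

- You send about six PCRs a week, and a clearly aberrant, TRBC1-restricted population rarely needs molecular proof of clonality. Audit the year's roughly 300 referrals to see when PCR changed the conclusion, then agree criteria with your haematologists. Keep it for equivocal results, clinical discordance, and suspicious gamma-delta or surface CD3-negative populations. Small incidental clones with a large granular lymphocyte phenotype often need only a comment. Count dim TRBC1 alone as equivocal, since it can be a staining artefact. If it drives many referrals, price a follow-up tube with TRBC1 and TRBC2 together, which usually resolves it.
- Assuming a five-day week, you run 15 controls for 30 patients, so a third of your tubes are controls. One a day takes you from 45 tubes to 35, saving 22% of staining reagents. Normal T cells in most samples provide an internal TRBC1 control, but check your accreditation requirements before changing the procedure.
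- Many antibodies work well at half the datasheet volume or less. Try five doubling dilutions, starting with the most expensive reagents, and choose an amount comfortably on the stain index plateau. Be conservative with TRBC1 and CD3, because poorer separation means more PCRs.
- Once titrated, make a weekly cocktail to save time and pipetting errors. Keep it cold and dark, and verify its stability, particularly with tandem dyes.
- Your batches average only two samples, so dropping to one or two a day would save labour if turnaround allows.

For illustration, if PCR makes up 30% of your spending, halving referrals saves 15% overall. If antibodies make up another 25%, the control change alone adds about 5%. If PCR comes from someone else's budget, lead with controls and titration, then ask for standing-order discounts.

Compare the revised method with the current one on about 20 samples, including small clones and dim populations, and document it through change control. I'd keep all eight markers and your event counts, since cutting either saves little and costs sensitivity.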